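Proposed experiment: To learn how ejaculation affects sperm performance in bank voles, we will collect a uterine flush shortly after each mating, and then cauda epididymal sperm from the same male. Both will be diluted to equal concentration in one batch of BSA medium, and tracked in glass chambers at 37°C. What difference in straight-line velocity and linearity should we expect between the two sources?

Reviewer's comment: Variation between animals would normally be my first concern, but each male is his own control.

The subtler matter is that identical handling is being applied to cells whose outer surfaces may differ. A shared precaution against adhesion can succeed for one group and fail for the other. Software may then read the tethered group's wagging as inefficient swimming.

I therefore suspect that the uterine samples will score lower on both measures, whatever their real ability, inviting the conclusion that ejaculation impairs progression. This expectation is borrowed from laboratory mice and may not hold in voles. In mice, BSA does not prevent ejaculated sperm from sticking to glass by their heads. Expect about 75% of them to do so when fresh, and only about 7% of epididymal sperm, probably because the latter have not met accessory gland fluids.

The authors should first score attachment in fresh vole flushes, on bare glass and on slides and coverslips coated with 0.5–1% agarose. They should seek about 10% or less, with flagellar activity preserved, and try poly-HEMA if an intact agarose film fails. Both sources should then be filmed on the accepted surface, with attached fractions reported and kinematics taken from free cells.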